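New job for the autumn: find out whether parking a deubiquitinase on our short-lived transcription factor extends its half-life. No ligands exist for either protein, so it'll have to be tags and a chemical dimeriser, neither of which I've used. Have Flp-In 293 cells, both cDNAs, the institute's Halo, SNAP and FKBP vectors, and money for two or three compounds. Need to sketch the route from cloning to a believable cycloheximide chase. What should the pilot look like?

I'll start with FKBP and FRB plus the rapalog AP21967, which pairs them quickly and largely spares mTOR. That means obtaining FRB with the T2098L mutation. HaXS8 is my second purchase and fallback: it uses our Halo and SNAP vectors and gives a covalent dimer visible on a blot, though the tags are bulkier.

- I'll put FKBP and HA on either end of the factor, and FRB and FLAG on the deubiquitinase, making a catalytically dead version alongside. Mutant FRB can destabilise fusions, so I'll watch enzyme levels too.
- Transient tests come first. The tagged factor must remain nuclear, short-lived and responsive to MG132 (10 µM, four hours).
- I'll integrate the best pair as one IRES construct, since there's only one FRT site, allowing about three weeks for hygromycin selection.
- Next I'll titrate 10 to 500 nM rapalog and confirm recruitment by co-immunoprecipitation.
- After an hour's pretreatment, I'll add 100 µg/ml cycloheximide and sample at 0, 15, 30, 60, 120 and 240 minutes, lysing in SDS to recover chromatin-bound protein.

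The comparison is vehicle versus dimeriser with active, dead and no enzyme, in three independent runs, each normalised to total protein and its own time zero.

If I move to Halo, I'll first titrate the dimeriser without enzyme and change tags if the factor's total signal falls. Chloroalkane Halo-dTAG bridges can deplete a Halo-tagged target, which could mask stabilisation, though HaXS8 may not share the problem.

I'll believe a longer half-life that needs both dimeriser and catalysis, ideally with reduced ubiquitination in a denaturing pulldown. Equal protection by dead enzyme would suggest shielding.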